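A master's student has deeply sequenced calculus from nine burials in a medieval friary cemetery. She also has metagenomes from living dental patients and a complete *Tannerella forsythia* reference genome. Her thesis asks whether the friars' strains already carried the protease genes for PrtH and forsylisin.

**1. Why is the usual approach, mapping to the reference, unreliable?**

Reads from *Candidatus* Tannerella abscondita, frequent in old calculus, also align there. This sister species lacks both genes.

**2. What false conclusion could follow?**

She could mistake species differences for evolution and infer that *T. forsythia* gained virulence recently, although its ancient members carry both genes.

**3. What should she do first?**

She should assemble and bin each burial's reads, then group the genomes with a genus-wide collection at 95% average nucleotide identity. Only after identifying species should she select references and interpret SNPs or gaps.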